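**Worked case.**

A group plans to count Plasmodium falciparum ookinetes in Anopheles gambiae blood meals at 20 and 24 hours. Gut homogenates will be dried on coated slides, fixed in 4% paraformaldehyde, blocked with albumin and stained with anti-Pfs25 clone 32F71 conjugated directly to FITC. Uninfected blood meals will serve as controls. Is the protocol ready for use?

The familiar concern, a secondary antibody reacting with immunoglobulin in the blood, does not arise with a directly labelled primary.

More important is that every count depends on one recognition site, exposed beforehand to a reactive chemical. Modifying a site can silence it while the molecule stays in place. The blood protein ApoE, for example, reads low with one blotting antibody when it carries certain sugars, possibly because they mask the site. Here the modification comes from the fixative, and the group could mistake dark slides for a failure of ookinete development at both times.

The protocol needs changing. Clone 32F71 apparently does not bind paraformaldehyde-fixed ookinetes, probably because its conformation-dependent epitope is disturbed. The uninfected controls will look the same whether the stain works or not. Replace the fixation with two minutes in ice-cold acetone after air-drying, which preserves binding, and add a known infected smear. Keep part of the cohort until day 10, because blank smears followed by numerous oocysts would indicate that detection had failed.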